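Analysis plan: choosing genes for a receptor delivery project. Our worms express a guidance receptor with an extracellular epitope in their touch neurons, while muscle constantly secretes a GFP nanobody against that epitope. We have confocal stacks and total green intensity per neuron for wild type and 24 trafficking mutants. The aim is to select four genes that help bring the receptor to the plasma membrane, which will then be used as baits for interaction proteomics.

A constantly supplied nanobody follows its receptor into the cell, so its fluorescence records past surface exposure and may be largely internal, despite acidity and degradation. Choosing the four dimmest mutants could therefore select endocytosis genes.

Before ranking, we will establish which pool dominates in wild type. We will sum background-corrected punctate and diffuse green separately, checking puncta against RAB-7 for late endosomes and AP-2 for surface clusters. Photobleaching a directly tagged receptor will test the assignments, since surface receptor recovers by diffusion and isolated vesicles recover poorly.

At steady state, total signal is S(1 + kT), where S is surface fluorescence, k the internalization rate constant and T the lifetime of internal fluorescence. The internal-to-surface ratio estimates kT. If it is three, a complete uptake block dims the neuron unless surface signal quadruples.

If internal signal dominates, mutants losing both intensity and puncta per micron will be flagged as possible uptake defects. Baits will require evidence of reduced surface receptor from a direct endogenous tag, with expression and nanobody secretion intact.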